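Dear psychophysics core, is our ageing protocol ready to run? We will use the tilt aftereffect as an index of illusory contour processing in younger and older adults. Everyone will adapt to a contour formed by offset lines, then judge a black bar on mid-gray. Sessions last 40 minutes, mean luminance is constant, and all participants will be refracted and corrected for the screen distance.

Uncorrected blur is the first thing reviewers will ask about, and your refraction covers it.

Our concern is that the index is read out against a different backdrop from the one present during adaptation. A change of backdrop tends to suppress aftereffects, possibly because adaptation depends on the whole display, and a suppressed measure leaves little room for differences to show.

Replacing your offset lines with mid-gray may bring both groups close to zero. You could then miss an age difference, or conclude that older people scarcely process the contour. Whether sensitivity to the backdrop itself varies with age is also an open question.

Before recruiting, please rebuild the test so that the bar sits among lines like the inducers, since constant luminance alone is insufficient. Keep their orientation, width, spacing, luminance and aperture, but make them continuous and place them midway between the adapting lines. Pilot this in both age groups against gray and short orthogonal lines, in counterbalanced blocks with an unadapted baseline for every background. Check the slopes in case clutter makes judgments harder, and base your sample size on the matched-background shifts.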